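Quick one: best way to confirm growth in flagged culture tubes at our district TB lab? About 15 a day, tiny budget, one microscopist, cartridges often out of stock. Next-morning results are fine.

I'd do a Ziehl-Neelsen smear and a blood agar purity plate on every flagged tube in one daily batch, then an MPT64 antigen strip on those showing acid-fast bacilli. Fifteen tubes should take roughly two hours of hands-on work, with no cartridges needed.

Open tubes and make smears in a biosafety cabinet under your TB culture containment. Spread a drop of sediment over a 1 cm circle, adding albumin to 0.5% only if the broth lacks it (supplemented MGIT has enough). Inoculate the blood agar, four tubes to a sectored plate, and incubate at 37°C. Air-dry the smears in the cabinet and fix at 65 to 75°C for two hours.

Then leave them face up under the closed cabinet's germicidal UV lamp for at least four hours, or overnight up to 16, still treating them as infectious afterwards. With heat alone, broth smears wash off easily and can read falsely negative, but UV-C makes the albumin an effective adhesive. Lamps vary and UV can weaken staining, so first check your exposure on duplicate positive smears, one shielded with dark paper. Next morning, stain with positive and negative controls, expecting a redder background, then read slides and plates, rechecking plates at 48 hours.

If the smear shows acid-fast rods and the strip is positive (100 µL, read at 15 minutes), report M. tuberculosis complex. Cording supports this but is only presumptive. A negative strip suggests nontuberculous mycobacteria, but repeat it after two more days of incubation. If it stays negative despite cording or strong clinical suspicion, use a cartridge or refer it, since some TB strains lack detectable MPT64.

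If you see no acid-fast rods and the plate is clean, reincubate the tube and repeat the smear in three days, keeping it for the full 42 days before calling it negative. Overnight growth on blood agar usually means contamination. Decontaminate and reculture if acid-fast rods are also present, and otherwise request a new specimen.

Kinyoun is a reasonable substitute if heating stain is awkward. Auramine is only worthwhile if you already use it, as positive cultures are quick to read anyway. When strips run out, report "acid-fast bacilli grown, identification pending" and refer the isolate. Save most cartridges for rifampicin resistance testing, which neither smear nor strip provides.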